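Dear student,

Acid hydrolysis is meant to turn a cellulose powder entirely into sugars, so that they can be measured. An hour of swelling in acid serves for fine powders, but some coarse grades leave a residue and yield too little glucose, probably because their tight packing slows the acid's advance.

Immunologists meet something similar with TIM-3, a receptor on T cells. As cultures age, much of it is held internally, where antibodies on intact cells cannot bind it. Staining declines while the total climbs. Both measurements follow the accessible portion, and that portion differs between the samples being compared.

This brings me to your experiment.

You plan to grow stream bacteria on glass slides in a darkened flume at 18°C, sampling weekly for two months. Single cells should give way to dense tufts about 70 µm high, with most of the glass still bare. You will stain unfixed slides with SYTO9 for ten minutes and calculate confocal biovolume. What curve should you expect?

Your early cells resemble the fine powder, exposed all round. Your late tufts resemble the coarse grains and, like the ageing T cells, may keep a growing share of their contents out of reach. I would therefore suspect a curve that rises and then flattens too soon.

In drinking-water biofilms only about 10% covered and under 80 µm tall, clusters can appear hollow, probably from limited dye entry, and biovolume can miss a four- to tenfold increase in cells. Whether your tufts behave that way needs checking.

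Each week, inspect orthogonal sections through the largest ones. Darkness could also mean real cavities or lost light, so sonicate and scrape a measured, unstained portion of the same slide for cell counts or intracellular ATP. If these climb while hollow tufts give constant biovolume, plot growth from them and report biovolume as a lower bound.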